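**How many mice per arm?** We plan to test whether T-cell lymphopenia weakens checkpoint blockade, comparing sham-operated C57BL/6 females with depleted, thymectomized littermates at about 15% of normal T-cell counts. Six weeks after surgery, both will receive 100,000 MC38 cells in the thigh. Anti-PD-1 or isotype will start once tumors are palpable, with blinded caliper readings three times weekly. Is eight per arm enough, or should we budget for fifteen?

**Best answer:** Surgical stress is the usual objection, but sham operations and six weeks of recovery cover that.

Your sample size depends more on the fact that you are measuring a loss of capacity with an undemanding task. When a fraction of a system can do the whole job, damaged and intact systems perform alike, and extra replicates only estimate a tiny difference more precisely. Here, the surviving T cells are functional and apparently enough for a barely palpable MC38 tumor. Even with fifteen per arm, you could wrongly dismiss lymphopenia.

Because anti-PD-1 alone can hide the deficit, find a setting that separates the hosts before fixing the numbers. Laboratories disagree on whether larger MC38 tumors respond even in normal mice, so pilot antibody against isotype in both hosts at several sizes, including 100–200 mm³. If one size separates them, use it.

If small tumors respond in both and large ones in neither, pilot 12 Gy locally plus 4 mg/kg intraperitoneal cisplatin in all arms at 100–150 mm³, followed by 10 mg/kg antibody or isotype 2, 5 and 8 days later. On limited evidence, shams can then benefit while severely lymphopenic mice do not. Use the variability in whichever setting works to power the host × treatment × time interaction on log volume.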